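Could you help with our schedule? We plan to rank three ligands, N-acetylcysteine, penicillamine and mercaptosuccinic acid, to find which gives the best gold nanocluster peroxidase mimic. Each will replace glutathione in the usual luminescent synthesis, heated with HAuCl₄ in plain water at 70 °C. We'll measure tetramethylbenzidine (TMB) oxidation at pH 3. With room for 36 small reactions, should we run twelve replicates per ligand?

Before counting replicates, notice that every candidate gets one set of conditions, inherited from work with a different goal. When a fixed condition strongly affects performance, a ranking can reflect which candidate best tolerates it. More repeats only make that ranking more precise.

The condition I'd question is the pH during growth. With glutathione, raising it from the natural pH of about 2 to pH 10 before heating gives roughly 30 times the TMB activity, at similar size and ligand content. The mechanism is uncertain, so for your thiols this is only a suspicion. Still, you might underrate all three, by different amounts, and drop the best.

I'd spend the 36 reactions on three ligands, four synthesis conditions and three independent runs. Use unadjusted, pH 7, pH 10 and pH 11, since 10 isn't a proven optimum even for glutathione. Titrate each mixture with NaOH before heating, because the ligands will consume different amounts. Run all twelve combinations together on each of three days, and purify them into the same buffer. Keep every assay at pH 3 and equal gold concentration, subtract a cluster-free blank from the initial slope at 652 nm, and rank each ligand at its own best synthesis pH.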